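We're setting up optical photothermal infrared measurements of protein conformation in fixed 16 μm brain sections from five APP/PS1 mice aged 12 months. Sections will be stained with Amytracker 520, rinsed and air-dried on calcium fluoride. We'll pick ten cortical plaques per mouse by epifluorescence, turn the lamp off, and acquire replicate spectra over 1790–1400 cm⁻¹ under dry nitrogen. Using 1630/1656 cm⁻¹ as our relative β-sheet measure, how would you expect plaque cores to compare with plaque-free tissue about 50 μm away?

Plaque cores should have the higher 1630/1656 ratio. By 12 months, APP/PS1 mice have plenty of compact cortical plaques packed with Aβ fibrils, whose cross-β structure absorbs near 1625–1630 cm⁻¹. The surrounding neuropil contains a mixture of proteins with an amide I maximum near 1656 cm⁻¹, largely from helical and disordered structure.

The thing that could undo this reading is the stain, because it concentrates exactly where you expect the difference. To create a false β-sheet signal, it would need either to absorb appreciably at 1630 cm⁻¹ or to alter the instrument's response at one wavenumber relative to the other. After rinsing, however, bound dye is a small fraction of the material in a core, while nearly every amino acid residue contributes to amide I. Its infrared absorption should therefore be minor. The lamp is off during acquisition, and detection is locked to the infrared pulses, so steady fluorescence is rejected. Any weak absorption of the visible probe by the dye is the same at both infrared wavenumbers, and at ordinary, non-damaging powers an overall change in signal largely cancels in the ratio. The dye also binds existing fibrils, and is very unlikely to generate new ones in fixed tissue.

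The straightforward expectation therefore holds. Cores should show a distinct shoulder or second peak near 1630 cm⁻¹, while plaque-free tissue 50 μm away should be dominated by the 1656 cm⁻¹ band. Its ratio will be lower but well above zero, because the bands overlap and normal proteins contain β-sheet too. The submicrometre resolution easily separates the two locations. The size of the increase will vary with plaque compactness, but after averaging the ten paired differences within each animal, I would expect higher core values in all five mice.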